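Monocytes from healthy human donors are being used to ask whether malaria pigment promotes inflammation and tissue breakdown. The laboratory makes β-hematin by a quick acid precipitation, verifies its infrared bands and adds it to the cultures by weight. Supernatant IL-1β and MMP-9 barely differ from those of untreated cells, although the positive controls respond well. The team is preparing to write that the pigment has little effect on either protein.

That conclusion requires a direct comparison with natural pigment. The natural material carries bound lipids and can raise both proteins in human monocytes when synthetic or lipid-stripped pigment does little. Support for this is narrow, crystal size was not established, and synthetic hemozoin does induce cytokines in some hands.

Size is a separate uncertainty. Quick precipitation tends to give clustered nanocrystals with the usual infrared bands. In a mouse macrophage line, these are more potent per microgram, roughly tripling IFNγ-induced nitric oxide where parasite-sized synthetic crystals double it. Human cells may behave differently, so neither the amount nor the direction of error can be assumed. Proceed as follows.

1. Prepare a controlled batch by dissolving 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring. Continue stirring while dripping in propionic acid over 20 minutes to about pH 4. Leave it still for 18 hours at 70°C.
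2. Give the solid three three-hour washes in 0.1 M sodium bicarbonate, with water between them. Follow with three rounds of methanol and water, and dry under vacuum over phosphorus pentoxide.
3. Examine it by Cu Kα powder diffraction. Allowing for the instrument, the (031) and (131) peaks should span about 0.3° at half height, whereas nanocrystals give about 0.8°.
4. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy, because oversized crystals also give sharp peaks. Start again if either check fails.
5. Divide each donor's cells among medium alone, the original powder, the validated batch and natural pigment, matching all pigment doses by heme content.
6. Measure both proteins and compare treatments within each donor.

A difference between the two synthetic batches reveals the effect of preparation. The comparison between validated crystals and natural pigment shows whether the substitute is suitable for these cells. If only natural pigment raises the proteins, the original negative result applies to the synthetic material alone.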